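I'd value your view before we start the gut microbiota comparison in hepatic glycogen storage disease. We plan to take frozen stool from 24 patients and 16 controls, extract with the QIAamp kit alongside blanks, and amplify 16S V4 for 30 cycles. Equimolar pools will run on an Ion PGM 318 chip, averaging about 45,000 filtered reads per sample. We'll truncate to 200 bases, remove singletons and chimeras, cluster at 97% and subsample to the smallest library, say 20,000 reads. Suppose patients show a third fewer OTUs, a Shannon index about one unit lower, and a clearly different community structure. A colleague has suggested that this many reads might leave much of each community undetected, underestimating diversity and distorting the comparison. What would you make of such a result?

Comparing subsampled 16S libraries works best when bacterial DNA is plentiful and most cells belong to a manageable number of taxa. Stool is one of the materials on which the approach was established, and it typically yields a few hundred 97% OTUs with a long, sparse tail. Glycogen storage disease gives no reason to expect otherwise, and the blanks will check for contamination.

At 20,000 reads, a taxon at 0.05% abundance yields about ten reads and is almost always detected, while one at 0.01% is seen roughly 86% of the time. Rarer taxa will be missed, so observed richness understates the total. However, even an unseen 1% of the community spread across a thousand taxa would contribute only about 0.1 to a natural-log Shannon index, far short of a one-unit gap. Equal subsampling applies the same detection limit to both groups, and abundance-weighted comparisons of structure depend little on that tail.

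A separate concern is attribution. Patients commonly take large amounts of uncooked cornstarch and restrict sugars, and some have bowel inflammation or take antibiotics. These factors could produce a difference of this size, but it would still be a real difference in their microbiota.

The result should be read as lower diversity and altered community structure in patients, with sequencing depth adequate for that conclusion. Rarefaction curves and coverage estimates can demonstrate this without further sequencing. The OTU deficit should be reported as observed richness at 20,000 reads, and the findings as associated with the disease and its treatment together.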